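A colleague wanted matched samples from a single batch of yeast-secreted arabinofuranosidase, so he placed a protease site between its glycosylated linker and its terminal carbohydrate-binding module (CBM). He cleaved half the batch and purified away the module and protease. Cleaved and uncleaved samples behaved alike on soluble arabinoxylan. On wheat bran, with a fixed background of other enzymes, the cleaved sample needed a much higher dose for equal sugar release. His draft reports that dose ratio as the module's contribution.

The shared batch is a strength, but cleavage at this site leaves the whole glycosylated linker attached, just as deleting the module genetically would. That remnant can be a burden on insoluble material while leaving soluble activity intact. The draft may therefore be counting harm from the linker as help from the CBM.

I recommend a second version with the site ahead of the linker. Place it a few residues past the catalytic domain's final helix, since crowding the helix risks a less stable product. Confirm cleavage, measure melting temperatures, and work well below the lowest.

Run the uncleaved, tailed and tailless proteins on bran across a molar range of a hundredfold or more. At one incubation time, read off the doses giving equal sugar, using several targets and attaching uncertainties. Tailless dose divided by uncleaved dose is the net gain from module and linker together. Tailed dose divided by tailless dose is the remnant's effect.

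Some groups see a penalty and others do not, so he should let that second ratio decide. Near one, his conclusion stands. Clearly above one, the net gain becomes the headline, with both ratios shown.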